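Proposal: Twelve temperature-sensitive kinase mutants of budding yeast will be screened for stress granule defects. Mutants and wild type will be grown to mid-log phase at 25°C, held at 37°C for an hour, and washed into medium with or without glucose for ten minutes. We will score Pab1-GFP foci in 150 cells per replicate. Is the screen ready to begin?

Review: Every reference sample here is heavily pretreated. A baseline that is already depressed leaves little room to detect inhibition. In serum-free fibroblasts, for example, the supposedly inert compound CLR03 can lower viability, making its active counterpart seem weak by comparison. Heated wild type could similarly make real hits look ordinary, and the fed controls would not reveal it.

Please revise, because an hour at 37°C can by itself suppress glucose-deprivation granules. Shift for about ten minutes in prewarmed 37°C medium, and keep half of each culture at 25°C to check that wild-type induction survives. Retest negatives after an hour at a semi-permissive 33°C. Answer any weak wild-type response with less heat, since longer starvation may let granules resolve.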